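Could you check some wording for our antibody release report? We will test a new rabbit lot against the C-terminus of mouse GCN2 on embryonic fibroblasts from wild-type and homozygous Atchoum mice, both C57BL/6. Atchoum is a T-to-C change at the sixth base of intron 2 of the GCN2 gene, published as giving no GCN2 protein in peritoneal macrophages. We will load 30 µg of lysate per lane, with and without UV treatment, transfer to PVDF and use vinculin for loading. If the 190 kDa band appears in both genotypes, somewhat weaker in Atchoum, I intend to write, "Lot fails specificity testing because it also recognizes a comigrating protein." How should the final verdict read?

The logic of a genetic specificity control comes from deletion alleles, where the epitope cannot be made in any cell. A surviving band must then be something else. We need to know whether Atchoum gives us the same guarantee in fibroblasts.

The mutation leaves the coding sequence intact, along with the nearly invariant GT at the start of the intron. Position six helps U1 snRNA recognize the donor, so changing it can weaken splicing without abolishing it. How much correct message survives can depend on the cell's splicing factors, and undetectable protein in macrophages does not establish absence in embryonic fibroblasts. Any correctly spliced transcript would give full-length GCN2, and a small in-frame loss could also retain the C-terminal epitope while barely shifting a 190 kDa band. A weaker band in Atchoum is therefore just what a specific antibody could show us.

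The rest of the design gives us little trouble. The shared C57BL/6 background makes strain differences unlikely, 30 µg is a reasonable load, and vinculin will reveal substantial loading differences. Uneven transfer of a large protein could alter intensity but would not create a band. UV mainly changes GCN2 activity, so those lanes will not identify the protein on a total GCN2 blot.

We are left with residual GCN2 and a comigrating protein predicting the same picture. Failing the lot on that evidence risks discarding a good antibody, while passing it would be equally unsupported. Only cells unable to make the epitope separate the two cleanly.

The verdict should read, "Specificity inconclusive. The 190 kDa band is reduced but present in Atchoum fibroblasts, which may retain GCN2 through leaky splicing; cross-reactivity has not been demonstrated." Hold the lot and retest it on fibroblasts with a verified GCN2 null deletion. I am confident that this blot could not justify failure, and think residual GCN2 is the likelier, though unproven, explanation.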